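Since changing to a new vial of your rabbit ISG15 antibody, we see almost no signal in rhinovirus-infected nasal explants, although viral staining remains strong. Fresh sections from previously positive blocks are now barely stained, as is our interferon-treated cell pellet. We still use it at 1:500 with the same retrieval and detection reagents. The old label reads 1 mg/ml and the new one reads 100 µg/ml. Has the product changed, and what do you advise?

Going by the labels, the new vial is ten times less concentrated, which very likely explains the loss of signal. Please try it at 1:50. Your old 1 mg/ml stock gave 2 µg/ml at 1:500, whereas the new 100 µg/ml stock gives only 0.2 µg/ml. To restore the original concentration, add 20 µl of antibody to 980 µl of your usual diluent. The weak staining of your known positive blocks and interferon-treated pellet fits this explanation, so the recent explants shouldn't be scored as ISG15-negative.

Before using more explant sections, run the pellet and one previously positive block at 1:25, 1:50 and 1:100, keeping retrieval, incubation and detection unchanged. Include a no-primary control and, if available, an untreated pellet to judge background. If any old antibody remains, run it alongside at 1:500. Choose the dilution that best matches your earlier staining, then repeat the affected explants on fresh sections together with their mocks.

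The concentration alone doesn't establish whether this is the same antibody in a different format or a different preparation. Compare the catalogue number, lot number and clone, if listed, on the two vials and their datasheets. The same clone should behave similarly at 2 µg/ml, while a new polyclonal lot may need some adjustment. A different clone or immunogen needs validating as a new antibody. If you are comparing intensity across the study, restain a few earlier samples to check that the vials agree.

If the pellet remains weak at 1:25, test your detection reagents with another reliable rabbit primary. If that works, the new vial becomes the main suspect. In that case, send us photographs of both labels, your order details, storage conditions and control images so that we can investigate the lot and discuss a replacement.

As you will now use ten times the volume per slide, check that you have enough of one lot to finish the study, and record the working concentration in µg/ml in your protocol.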